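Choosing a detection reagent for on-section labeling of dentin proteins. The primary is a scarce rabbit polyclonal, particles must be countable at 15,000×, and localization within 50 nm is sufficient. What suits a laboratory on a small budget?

I would buy protein A conjugated to 10 nm gold. It binds rabbit IgG strongly, gives roughly one particle per bound antibody, and generally places it within about 20 nm of the epitope. One small vial labels hundreds of grids without enhancement. At 15,000× the particles measure only 0.15 mm, so count on enlarged digital images and check that your camera gives about 2 nm per pixel or finer.

The alternatives are better in particular circumstances:

- Choose 15 nm protein A gold if your camera sampling is coarse or you count against mineralized matrix. It is easier to see and still meets your localization limit, but gives fewer particles.
- Goat anti-rabbit IgG on 10 to 12 nm gold is similarly affordable and useful if labeling is weak. Several conjugates can bind each primary, which may stretch your antibody, although clusters complicate counting.
- Ultrasmall gold with silver enhancement is worth considering only for very sparse antigen, since it adds cost and size variability.

For a first run, put acrylic sections on nickel grids and block for 15 minutes in PBS with 1% BSA or ovalbumin. Avoid serum blocks, because protein A can bind their immunoglobulins. Try the primary at 1:50, 1:200 and 1:800 overnight at 4 °C, wash, and apply gold for 30 to 60 minutes at the supplier's dilution, often around 1:50. Wash again, fix in 1% glutaraldehyde for five minutes, rinse in water and contrast lightly so the gold stands out against collagen. Include nonimmune rabbit IgG and a grid without primary, since dentin can bind reagents nonspecifically.

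Your biggest saving will be in primary antibody. A grid floats happily on 5 to 10 µl on Parafilm in a sealed humid chamber, so 1 µl of stock at 1:200 covers at least 20 grids. Freeze the primary in small aliquots, and keep the gold at 4 °C unless its supplier says otherwise.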